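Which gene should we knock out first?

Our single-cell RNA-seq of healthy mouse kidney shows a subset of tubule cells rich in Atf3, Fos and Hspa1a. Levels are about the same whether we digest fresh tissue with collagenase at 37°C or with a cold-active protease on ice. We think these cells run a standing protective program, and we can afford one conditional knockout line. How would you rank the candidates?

Best answer: First establish which candidates the undisturbed kidney expresses. Cells can transcribe stress genes even on ice, so both digests may have induced your program.

Repeat the digestion with 10 mM 4-thiouridine for 30 minutes in darkness. Fix in methanol, alkylate with iodoacetamide, quench with DTT and sequence. Include an unlabeled digest for background and, if feasible, kidney labeled in vivo and directly homogenized, to reveal normal turnover. Remove molecules with two or more T-to-C conversions and recluster. Because labeling is incomplete, confirm surviving candidates in immediately homogenized kidney before ranking them.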